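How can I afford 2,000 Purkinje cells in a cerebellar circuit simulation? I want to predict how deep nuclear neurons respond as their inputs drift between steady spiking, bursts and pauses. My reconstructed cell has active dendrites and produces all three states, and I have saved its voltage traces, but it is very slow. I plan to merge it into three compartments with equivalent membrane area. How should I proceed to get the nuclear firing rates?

Protect the steady spiking first, or your nuclear neurons may receive only bursts and pauses. Merging shortens dendrites, which can cost Purkinje models tonic firing and pyramidal models bursting. Extra membrane load cannot replace distance. Insert one thin cylinder with dendritic channels next to the soma, initially 400 µm by 3 µm, and redo your area correction. Adjust its length at your axial resistivity until every original state returns, searching longer and shorter if bursts vanish. This fix has limited validation, so compare synaptic responses with the reconstruction before wiring the circuit.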